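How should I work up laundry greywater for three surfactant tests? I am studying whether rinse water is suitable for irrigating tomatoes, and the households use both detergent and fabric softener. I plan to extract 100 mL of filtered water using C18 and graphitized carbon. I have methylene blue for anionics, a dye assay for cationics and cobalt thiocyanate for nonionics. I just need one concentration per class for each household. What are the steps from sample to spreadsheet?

You can get one number per class, but you need to get it from two extracts that never touch.

Detergent usually supplies plenty of anionics, and softener supplies cationics. Your cartridges partly sort them, with C18 favoring the former and carbon the latter. If you pour the eluates together, a few times more anionic than cationic can make the softener vanish from its assay. Softener can also pass for extra nonionic surfactant, adding tens of percent at similar concentrations and much more in excess.

At the bench, load the C18 first and keep the water that drains through for loading onto the carbon. Give each cartridge its own receiving tube and elute with 8 mL of acetonitrile. Take both to dryness under nitrogen, then add a recorded volume of ultrapure water, roughly 4 mL. Split each into 1.1 mL for the anionic test, 1.1 mL for the cationic test and 1.5 mL for the nonionic test, or whatever matches your standards. Do all six, since nonionics appear in both tubes and the ionic classes cross over somewhat. Include a procedural blank for each cartridge.

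In the spreadsheet, give every tube its own row. Convert absorbance A with C = D × (A − A_blank)/m, where m is the slope and D is dilution additional to that of your standards. The household value for a class is (C₁V₁ + C₂V₂)/V_sample, using the two reconstitution volumes.

The approach has only limited support, from saline water, so validate it for greywater:

- Add cationic standard to a replicate of each extract. A weak response means softener may still be hidden.
- Flag nonionics whenever that tube's cationic level is comparable.
- Run a mixed standard in a similar matrix from start to finish and report recoveries. Cationics will likely be underestimated.
- Check for breakthrough, since greywater may overload the cartridges.
- Test methylene blue with and without the other classes. Ethyl violet with sodium sulfate tolerates them, but your dye may not.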